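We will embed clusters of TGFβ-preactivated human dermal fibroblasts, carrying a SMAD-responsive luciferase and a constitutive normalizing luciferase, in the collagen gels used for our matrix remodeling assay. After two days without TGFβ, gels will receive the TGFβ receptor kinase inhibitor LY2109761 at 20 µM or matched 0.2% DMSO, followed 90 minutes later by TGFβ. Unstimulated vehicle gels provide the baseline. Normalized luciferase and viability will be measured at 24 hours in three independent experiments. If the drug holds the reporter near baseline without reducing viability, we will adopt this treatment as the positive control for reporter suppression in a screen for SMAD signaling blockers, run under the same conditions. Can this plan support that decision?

The decision requires a treatment that reliably suppresses the reporter in living cells under the screening conditions. The first consideration is whether the drug reaches the cells in time. Collagen gels are mostly water, and a small molecule diffuses about a millimetre in tens of minutes. The inhibitor has a 90-minute start on the much larger TGFβ, and 20 µM leaves a wide margin for binding losses. Inadequate delivery would also produce a failed test rather than a mistaken adoption.

Preactivation could leave autocrine signaling that raises the baseline. However, all gels share that history and the two-day withdrawal, and the stimulated and unstimulated vehicle gels directly measure the remaining induction. A poor assay window would therefore be visible in the planned data.

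The signal could also fall because treated gels contain fewer or sicker cells, or because they contract less and so differ in substrate access or light recovery. Viability is measured, and the constitutive luciferase comes from the same cells in the same gel, so it accounts for shared changes in cell number, expression and recovery. DMSO is matched, and three independent experiments test whether a large effect is reproducible.

Finally, 20 µM LY2109761 may inhibit other kinases. That would matter when attributing a remodeling phenotype specifically to the TGFβ receptor, but a positive control for reporter suppression need not be perfectly selective. Since the screen uses the same cells, gels, timing and readout, no extrapolation to other conditions is involved.

The plan can support the decision and should proceed as designed. If TGFβ induces the reporter in vehicle gels and the drug holds it near baseline with viability preserved, the treatment can be adopted as the positive control.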